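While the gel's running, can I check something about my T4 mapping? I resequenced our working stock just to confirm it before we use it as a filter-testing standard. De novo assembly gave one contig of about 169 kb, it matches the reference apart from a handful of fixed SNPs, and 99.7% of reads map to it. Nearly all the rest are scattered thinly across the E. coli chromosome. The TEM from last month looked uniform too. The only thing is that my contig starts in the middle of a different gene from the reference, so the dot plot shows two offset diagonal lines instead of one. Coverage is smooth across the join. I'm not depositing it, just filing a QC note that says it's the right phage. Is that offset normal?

Yes, that's normal, and your stock is T4. It packages DNA by the headful, so its genomes are circularly permuted and terminally redundant. The assembly is effectively a circle that the assembler opens at an arbitrary point, giving two offset diagonals. Smooth coverage across the join fits that, and a few fixed SNPs and a trace of host DNA are routine for a lab stock.

There's no need to redo anything. If you want a single diagonal, rotate the contig to the reference start, by rIIA, after trimming any short duplicated end overlap.

Your note could read: "Confirmed as T4. Single contig of about 169 kb, 99.7% of reads mapped, remainder mainly host. Start offset reflects circular permutation." Attach the SNP list and reference accession as a baseline for future checks.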